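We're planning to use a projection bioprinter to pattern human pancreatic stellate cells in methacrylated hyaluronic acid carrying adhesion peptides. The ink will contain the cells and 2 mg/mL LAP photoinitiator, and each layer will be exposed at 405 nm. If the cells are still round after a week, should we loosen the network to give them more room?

Check for injury first. LAP plus 405 nm light arrests and kills these cells in gelatin methacryloyl and without any gel. If your ink behaves likewise, extra room won't revive them.

Print cells with and without antioxidant pretreatment: 5 mM neutralized N-acetylcysteine for two hours at 37 °C, followed by three buffered saline washes. This helps in gelatin methacryloyl but is unproven in your ink. Compare live/dead staining, number and shape on days 1 and 7. Keep pretreatment if it helps, and drop it if both groups thrive. If both struggle, test LAP, light, both and neither without gel before redesigning the network.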